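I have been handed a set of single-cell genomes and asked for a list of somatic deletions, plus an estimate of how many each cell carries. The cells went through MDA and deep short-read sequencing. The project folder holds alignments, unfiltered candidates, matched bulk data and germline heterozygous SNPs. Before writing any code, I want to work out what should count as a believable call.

Reads from a real deletion sometimes pass for reference because the aligner misplaces or mis-clips them. My instinct is to reject anything with a reference read on the deleted haplotype, but that would throw away about three true deletions in ten.

So, after relabeling reads against the breakpoint consensus, I'll require two supporters and forgive one dissenter on that haplotype. Two dissenters, or any supporter on the other haplotype, will mean rejection. I'll also screen for inverted pairs, retained heterozygosity and germline events.

Forgiveness lets more chimeras in, so each cell needs its own cutoff. True deletions should occur regardless of depth, whereas errors fade as support rises. I'll divide candidates with c supporters by positions with c phaseable reads and fit k1 + k2·exp(−k3(c−2)), all parameters nonnegative. My cutoff is the first c from which the exponential contributes under a tenth of the summed rate. Cells with failed fits or no decline get dropped, and scaling k1 to the genome gives burden.

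I should also see how many known, phaseable germline heterozygous deletions survive with and without that forgiven read.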